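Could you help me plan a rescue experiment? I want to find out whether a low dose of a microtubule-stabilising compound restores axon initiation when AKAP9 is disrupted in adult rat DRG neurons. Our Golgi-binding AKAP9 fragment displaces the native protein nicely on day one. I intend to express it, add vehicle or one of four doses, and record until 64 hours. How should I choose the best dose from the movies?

Build the dose series on BFP-marked CRISPR knockout of AKAP9, nucleofected before plating. The fragment compromises survival over recordings this long, so death could hide a rescue, while a dose that merely kept cells alive could imitate one. Knockout acts soon enough to block initiation through 64 hours.

Confirm AKAP9 loss by staining at 48 hours, and include non-targeting controls at every dose. For each rat, calculate the proportion of viable, initially axonless, marked neurons that initiate. Choose the lowest dose that reproducibly restores initiation with survival matching controls.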